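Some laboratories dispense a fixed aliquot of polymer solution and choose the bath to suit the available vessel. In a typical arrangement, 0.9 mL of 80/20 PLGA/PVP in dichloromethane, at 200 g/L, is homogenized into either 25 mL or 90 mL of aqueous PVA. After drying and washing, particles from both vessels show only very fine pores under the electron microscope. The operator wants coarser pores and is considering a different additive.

Such matching images arise when two preparations fall on opposite sides of a narrow peak. Changing the bath changes the oil-to-water ratio, here from 3.6% to 1% v/v. This blend forms submicron pores near 1%, micron-scale pores at 2–2.5%, and small or no pores from 3%. It is therefore a mistake to conclude that bath volume is irrelevant.

Size the bath from the aliquot:

Bath volume = oil volume ÷ 0.02.

For 0.9 mL, use 45 mL. This deliberately exceeds dichloromethane's water solubility of roughly 1–1.5% v/v. A bath large enough to dissolve all the solvent misses the peak, possibly because droplets solidify before PVP domains can grow.

Before replacing the additive, prepare baths of 60, 45, 36 and 30 mL, giving 1.5%, 2%, 2.5% and 3%. Keep mixing and evaporation as similar as possible, measure several particles from each by SEM, and verify PVP removal by FTIR. The range is only lightly documented and should not be assumed for other solvents, other porogens or double emulsions.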